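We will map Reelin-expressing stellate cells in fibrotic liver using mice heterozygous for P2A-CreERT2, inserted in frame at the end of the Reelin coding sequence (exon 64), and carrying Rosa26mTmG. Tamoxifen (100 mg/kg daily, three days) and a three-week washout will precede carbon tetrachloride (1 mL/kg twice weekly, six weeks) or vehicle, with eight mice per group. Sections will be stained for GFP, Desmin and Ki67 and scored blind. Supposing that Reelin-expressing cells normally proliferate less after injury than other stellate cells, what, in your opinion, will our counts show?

The comparison is between GFP-positive and GFP-negative Desmin-positive cells in the same liver, so injury and tamoxifen exposure are shared. Two things might nevertheless fail to cancel.

First, the engineered allele acts only in Reelin-expressing cells. P2A leaves a short peptide on Reelin's C-terminus, which could impair its activity, and activated Cre can slow division. To reverse the result, however, the tag would have to release a strong, Reelin-dependent brake on proliferation. That is unlikely with the coding sequence preserved, one normal allele remaining and the protein secreted among neighbouring cells. Three weeks should also allow transient Cre effects to subside and tamoxifen to clear, so cells switching on Reelin during injury should rarely become labelled.

Second, incomplete recombination leaves some Reelin-expressing cells in the GFP-negative group. This narrows the difference without reversing it, and would conceal it only if those cells dominated that group.

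The counts should therefore show a lower Ki67-positive fraction among GFP-positive than GFP-negative stellate cells after carbon tetrachloride, with little Ki67 in either after vehicle. Labelled cells may still increase in number, but their share of Desmin-positive cells should fall relative to vehicle. The measured gap will probably understate the true one somewhat.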